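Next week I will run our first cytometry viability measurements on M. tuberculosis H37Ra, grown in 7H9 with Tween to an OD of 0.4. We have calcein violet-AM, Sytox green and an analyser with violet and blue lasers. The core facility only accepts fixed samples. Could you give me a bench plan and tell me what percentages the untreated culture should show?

Plan on roughly 90–95% calcein-only and no more than about 5% Sytox-only. It may seem prudent to expect 60–70% because of the waxy wall and the fixative, but calcein loads efficiently and both signals persist in formaldehyde. That allowance would only conceal a misplaced gate or an old culture.

1. Prepare dilute, exponentially growing cells and a heat-killed portion. Include unstained and single-stained tubes, plus mixtures containing 0, 25, 50, 75 and 100% killed cells for dual staining.
2. Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Add 0.5 µl per 100 µl of cells, with Sytox at a final 0.2 µM.
3. Leave for one hour in the dark at 37°C.
4. Spin at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. No extra wash is needed. Validate inactivation locally before anything leaves containment.
5. Collect calcein at 405 nm excitation through a 450/50 filter, and Sytox at 488 nm through 530/40. Check spillover with the single stains.
6. Put over 95% of unstained cells in the double-negative gate, and take your calcein threshold from them.
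7. Switch to the dual-stained, untreated tube and draw a polygon whose Sytox edge surrounds the whole live cluster. Take most care here, because a boundary from unstained cells can slice through healthy cells with background green signal.
8. Draw the dead gate around dual-stained, heat-killed cells, and label the remaining upper region double-positive.
9. Confirm that the mixtures return their known proportions.

If the baseline disappoints, revisit step 7 and the inoculation date. Week-old cultures can be down to 70–80%, mostly through gains in double-positives.

These expectations come from chemostat-derived H37Rv in a single laboratory and are unconfirmed for H37Ra. Verify them on a few independent young cultures, especially if yours clump.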